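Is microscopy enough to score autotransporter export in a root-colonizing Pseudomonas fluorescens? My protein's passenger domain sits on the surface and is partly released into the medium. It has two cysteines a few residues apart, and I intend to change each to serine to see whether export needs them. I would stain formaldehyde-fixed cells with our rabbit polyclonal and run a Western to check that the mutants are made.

Those two closely spaced cysteines stand out. IcsA of Shigella flexneri has such a pair, C375 and C379, and serine at either position wipes out staining of fixed, intact cells by a polyclonal antibody that still detects normal amounts on Westerns. The passenger reaches the surface and is shed all the same. This need not hold for your protein or serum, but it means that dark cells and a good band cannot establish failed export.

For any dark mutant, ask whether a protease can reach the passenger. Suspend intact mutant and wild-type cells of the same background in PBS at 10^9 cells/mL. Split each suspension, give one half 20 µg/mL proteinase K, and incubate both halves at 37°C. Mix with an equal volume of SDS sample buffer and transfer directly to 100°C for 15 minutes. Probe blots with your serum and with an antibody to a protease-sensitive periplasmic protein.

Spend your effort on that control. Vary the digestion until the wild-type passenger is gone and the periplasmic protein remains in both strains. If the control disappears, loss of passenger tells you nothing about location. If the mutant passenger survives, repeat on permeabilized cells to see whether it can be digested at all.

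Then confirm. Since your passenger is normally released, filter the culture supernatant, precipitate it, and blot for the cleaved form next to wild type. Should that be unclear, put triple FLAG near the passenger's C terminus and co-stain fixed, unpermeabilized cells with anti-FLAG and your serum at 1:100 each. In IcsA, a tag after residue 737 reveals the mutants that the serum misses.

Claim a defect only if digestion needs permeabilization and neither the medium nor the tag shows export. If intact mutant cells lose their passenger like wild type and either confirmation is positive, report that export does not need that cysteine.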